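How much does a good start tell you about the finish? In the worm germline, losing the gene rskn-1 produces extra staining for an activated signalling enzyme. Yet in crosses, the mutant behaves as though signalling were weaker, possibly because the missing protein both restrains that enzyme and passes its message on.

Black pepper embryos grown on sucrose turn into plantlets at a respectable rate. But their roots are feeble, for reasons still unsettled, and many die in soil. In both cases, we score a stage that comes before the deciding one.

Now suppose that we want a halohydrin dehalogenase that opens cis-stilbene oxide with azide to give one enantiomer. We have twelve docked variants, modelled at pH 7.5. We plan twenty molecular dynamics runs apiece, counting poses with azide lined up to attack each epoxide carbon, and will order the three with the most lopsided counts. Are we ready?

Here too we are scoring a beginning, and whatever fails afterwards leaves that score untouched. The lined-up pose is our stain or our plantlet, and crossing the barrier is our survival in soil. Notice that each carbon carries a phenyl ring. Rings can collide with the pocket as the bond forms, or stabilize the reaction if correctly turned. We could order the wrong three.

In epoxide hydrolase, near-attack counts on such a substrate can pick the major enantiomer no better than chance, however thorough the sampling, apparently because these effects emerge only at the transition state. For our enzyme that is a suspicion, so first test counting on known variants of both preferences. Unless it passes, keep all twelve and cut a cluster of 300–350 atoms from each active site. Optimize both competing transition states by density functional theory, confirm that this reproduces the known preferences, and order variants whose wanted route has clearly the lower barrier.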